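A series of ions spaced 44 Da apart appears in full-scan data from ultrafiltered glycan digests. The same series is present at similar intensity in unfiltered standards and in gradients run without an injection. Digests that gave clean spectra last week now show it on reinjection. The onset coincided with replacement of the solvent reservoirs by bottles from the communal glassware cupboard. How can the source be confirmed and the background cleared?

This is almost certainly polyethylene glycol or an ethoxylated detergent, most likely dishwashing residue on the replacement bottles. Its presence without an injection places it in the mobile phase or LC system, and the filters and digests are not implicated.

To confirm it, prepare fresh mobile phases from unopened LC-MS solvents and fresh additives, using the manufacturer's bottles and avoiding communal measuring cylinders. Infuse old and fresh phases directly with a clean glass syringe, fresh first. A ladder only in the old phases places the contamination upstream of the pump. Then swirl some clean solvent in another cupboard bottle and infuse that, which distinguishes the glassware from a bad solvent or additive lot.

Discard the contaminated phases, including any needle and seal washes from those bottles, and replace the inlet frits, which retain detergent. With the column removed and flow going to waste, flush every channel with water to remove buffer, then isopropanol, then water again, allowing about 30 to 50 mL of each. Prime with fresh mobile phase and check the background through a union before refitting the column.

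Wash the column to waste with at least 20 to 30 column volumes, using 50:50 acetonitrile and water for amide HILIC, or high organic for reversed phase or graphitized carbon. Meanwhile, clean the spray shield and sampling cone or transfer capillary. Re-equilibrate and follow two or three ladder ions through successive blank gradients, comparing them with last week's data. If the ladder returns only with the column fitted and does not decline, replace the column. If it persists through the union, bypass the degasser and autosampler in turn to locate the residue.

Once the blanks are clean, reinject a previously good digest and repeat any quantitative runs from the affected period, since ion suppression may have altered the responses. Keep a dedicated set of reservoirs that are only ever rinsed with solvent.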